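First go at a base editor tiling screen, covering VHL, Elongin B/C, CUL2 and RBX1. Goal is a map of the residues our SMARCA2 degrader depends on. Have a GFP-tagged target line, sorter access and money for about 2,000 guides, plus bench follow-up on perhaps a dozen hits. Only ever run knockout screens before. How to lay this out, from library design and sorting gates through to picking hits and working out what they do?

I'd run one library separately with NG-PAM adenine and cytosine editors, such as ABE8e and BE4max, and sort cells that stay GFP-positive on degrader. Your five proteins total about 1,300 residues, so 1,750 tiling guides gives dense coverage. Spend the rest on 200 nontargeting or intergenic controls and 50 essential-gene splice-site guides. Annotate predicted edits at protospacer positions 4 to 8. If space is tight, trim CUL2 first, but evenly, since residues outside known interfaces may matter.

Pilot both editors with VHL splice-site or stop guides, aiming for at least 50% editing. Choose the lowest degrader dose giving near-maximal GFP loss in 6 to 24 hours, since excess can hide partial resistance.

Infect three replicates at an MOI of 0.3, maintain 1,000 cells per guide, and treat around day seven. Longer waits lose damaging alleles of the essential subunits. Run about 20 million cells per sample, collecting the brightest 5 to 10% and a GFP-low reference. Sort a DMSO arm identically to catch reporter effects, and sequence the plasmid pool and unsorted cells to measure dropout.

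Unlike in a knockout screen, score individual guides against the controls, then look for agreement between overlapping guides and clustering on the structure. Stops and splice edits are just positive controls here. Choose about eight missense hits around VHL's ligand pocket and likely SMARCA2 interface, and four across the other subunits, without excluding conservative changes or those away from interfaces. A negative guide may simply not have edited, so don't call that residue dispensable.

Retest the dozen individually with dose responses on endogenous SMARCA2, and sequence the amplicons, because bystander edits often complicate the prediction. Confirm single substitutions by cDNA in VHL-null cells, or by knock-in for essential subunits.

For mechanism, blot for the mutant protein and HIF-1α, and test an unrelated VHL degrader such as MZ1. HIF accumulation suggests general ligase or pocket damage, resistance to both degraders with normal HIF suggests altered ligand binding, and resistance to yours alone suggests the ternary interface. Follow up with co-IP for assembly and NanoBRET for ternary complex formation, briefly inhibiting the proteasome to equalize SMARCA2 levels. Include CUL2 hits in the NanoBRET even if assembly and neddylation look normal, since a cullin substitution may weaken substrate recruitment by an intact ligase, though this is uncertain for CUL2. If recruitment is also normal, examine ubiquitin transfer.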